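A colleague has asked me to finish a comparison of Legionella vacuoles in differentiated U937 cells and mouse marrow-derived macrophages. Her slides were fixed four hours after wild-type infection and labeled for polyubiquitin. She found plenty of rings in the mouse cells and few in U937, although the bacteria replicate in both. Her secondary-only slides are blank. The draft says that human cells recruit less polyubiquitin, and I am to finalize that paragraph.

I can't sign off on that sentence yet. Both hosts normally give about 55–80% positive vacuoles without special preparation, so the U937 result needs explaining. Cytosolic polyubiquitin could be drowning out the rims. Neither bacterial growth nor blank secondary-only slides excludes that. Some labs encounter this in U937 and others don't, so I have to look at ours.

First I'll run wild type beside dotA in intact cells of both kinds, keeping exposures equal and below saturation. Clear separation means ordinary counting will do.

Only if bright cytosol conceals the positive control will I isolate vacuoles from both hosts. That means gentle breakage in chilled, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, followed by a slow spin to remove nuclei. I'll deposit the supernatant on coated coverslips by centrifugation, fix, stain, and score 100 or more membrane-marked vacuoles per replicate. The dotA samples should remain negative and the mouse rate unchanged.

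A vanishing gap would point to masking. While the control is obscured, I can write only that recruitment could not be reliably assessed.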